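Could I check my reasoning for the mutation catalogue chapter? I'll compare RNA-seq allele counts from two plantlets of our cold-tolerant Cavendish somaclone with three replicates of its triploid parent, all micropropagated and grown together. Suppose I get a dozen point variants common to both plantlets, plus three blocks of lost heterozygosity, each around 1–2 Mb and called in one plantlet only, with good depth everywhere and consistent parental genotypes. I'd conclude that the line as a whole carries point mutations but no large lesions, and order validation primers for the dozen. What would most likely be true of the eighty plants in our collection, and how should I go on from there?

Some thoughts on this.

Your conclusion treats shared calls as real and private calls as noise, so I'd start by asking whether noise could make those blocks. Good depth argues against random allele dropout, and consistent parental genotypes argue against a faulty baseline. Common growth conditions reduce environmental effects on expression. One gene might switch alleles, but a run of genes across 1–2 Mb suggests a deletion, mitotic recombination or regional silencing. RNA alone cannot separate these.

Would a real lesion have to appear in both plantlets? Only if the line were uniform and had stayed that way. Banana shoots arise from multicellular meristems, which can contain genetically different lineages. These compete and sort into different shoots at each subculture, while culture continues to generate new changes. A block in one plantlet could thus come from a chimeric founder or a later event in one branch. Triploidy makes such losses easier to survive, and also easier to miss, because losing one copy often just shifts the allele ratio without removing heterozygosity.

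That changes what two plantlets can tell you. Finding three blocks in so small a sample suggests that large changes are not rare, though it gives no useful frequency. Likewise, the dozen shared variants could mark just the branch those two came from.

I think your eighty plants are most likely a mixture of sublines, some chimeric, with many carrying the point variants and a subset carrying these or other large lesions. I'm fairly confident of the heterogeneity, and less sure that every block is a DNA change. I would drop the claim of no large lesions and genotype genomic DNA from all eighty individually, alongside the parent, using a quantitative amplicon panel covering the dozen variants and several heterozygous sites per block. Then catalogue each change by its frequency in the collection, stating that regions outside the panel remain unsurveyed.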